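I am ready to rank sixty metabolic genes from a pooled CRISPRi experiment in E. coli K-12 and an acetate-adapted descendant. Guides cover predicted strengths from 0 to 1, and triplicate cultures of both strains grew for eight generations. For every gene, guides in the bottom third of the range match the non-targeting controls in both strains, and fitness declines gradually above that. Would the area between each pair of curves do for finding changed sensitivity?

Yes, use area. It can miss genes when weak guides already deplete them so heavily that the strains differ only at the very bottom of the strength range. Your weak guides are harmless in both backgrounds, so a separate comparison there would add little.

Fit a sigmoid per gene and strain, and average f_adapted(s) − f_K12(s) over strengths s from 0 to 1. Obtain 95% intervals from a paired bootstrap that includes replicate variation, and rank the genes whose intervals exclude zero. Negative scores mean knockdown costs the adapted strain more.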